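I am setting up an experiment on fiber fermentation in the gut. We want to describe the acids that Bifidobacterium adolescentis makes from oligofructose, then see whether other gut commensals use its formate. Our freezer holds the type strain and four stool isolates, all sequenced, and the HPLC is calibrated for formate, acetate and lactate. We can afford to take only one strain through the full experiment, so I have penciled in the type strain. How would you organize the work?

Settle the strain first, because every later result depends on what it secretes. A type strain anchors a name and can lack functions typical of its species. In Gardnerella vaginalis, type strain ATCC 14018 yields no detectable formate, while UPII 315-A produces it. A premature stop in pyruvate formate-lyase is the likely, though unproven, cause. A similar donor would make your formate consumers look like nonconsumers.

1. Write down the relevant enzymes: pyruvate formate-lyase and its activating enzyme, lactate dehydrogenase, phosphate acetyltransferase and acetate kinase. For bifidobacteria, add phosphoketolase.
2. Compare their genes across B. adolescentis genomes to learn what is normal.
3. Most importantly, examine each of your five strains for early stops, frameshifts and truncations. Broken genes still return homology hits, and a species-level table may reflect a single isolate.
4. Grow correctly identified candidates with intact genes anaerobically, in triplicate, for about 48 hours. Measure the acids and subtract matched uninoculated medium. Choose a confirmed producer, letting type status settle only a tie.
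5. If formate is low, try roughly 10 and 100 mM pyruvate, watching for growth inhibition.
6. Test its source with 1 mM sodium hypophosphite, which inhibits pyruvate formate-lyase. Most of the formate should disappear, even if growth changes little.
7. Now prepare sterile spent medium in bulk. Include recipients encoding a consuming enzyme, such as formate dehydrogenase. Compare formate and pH in inoculated and mock-inoculated portions, giving slow growers about five days.
8. Assess any growth benefit separately, by viable counts with and without 20 mM formate.

These conditions rest on a few vaginal isolates in rich media, so pilot them in your oligofructose medium. You will need more strains before quoting yields for the species, and culture concentrations will not tell you concentrations in the gut.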